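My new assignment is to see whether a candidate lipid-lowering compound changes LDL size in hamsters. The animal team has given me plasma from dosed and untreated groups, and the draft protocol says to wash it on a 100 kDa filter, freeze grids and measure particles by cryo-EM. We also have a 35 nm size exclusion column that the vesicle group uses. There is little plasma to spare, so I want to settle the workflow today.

Neither device on our bench suits an LDL endpoint. Washing on the filter leaves antibodies, fibrinogen and part of the albumin behind, and all that protein will be projected on top of the particles. Even an excellent grid would give me recognizable VLDL, the odd small vesicle and some 18–25 nm specks that I could only call putative LDL. Measuring whichever specks stand out would probably favor the biggest.

The column is tempting because it cleans up the picture, but it would take much of my LDL away with the protein.

So I will pilot density ultracentrifugation on spare plasma, confirm that the LDL fraction shows distinct particles, and then process both groups identically. If volume is too tight, I will ask about NMR.

I don't know how much LDL would be hidden in hamster plasma, as the evidence is qualitative and narrow. To find out, I can put matching amounts of purified LDL into buffer and washed retentate and compare the images. Thinner ice or more dilution might help, but I would have to test that first.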